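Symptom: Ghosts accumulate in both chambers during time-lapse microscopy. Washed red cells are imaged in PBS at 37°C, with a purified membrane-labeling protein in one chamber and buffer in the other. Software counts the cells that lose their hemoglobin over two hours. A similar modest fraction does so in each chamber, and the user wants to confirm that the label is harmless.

Possible cause: Protein-free PBS can let washed cells burst. The label may prevent those losses while lysing other cells itself, so equal counts cannot clear it.

Remedy: Image another chamber containing bovine serum albumin in the same buffer at the label's molarity, also matching mass if their sizes differ widely. Make this your zero. With G as the fraction of cells that become ghosts, percent lysis is 100 × (G_label − G_albumin) / (1 − G_albumin). If plain buffer yields more ghosts than albumin, your original reference was too high.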